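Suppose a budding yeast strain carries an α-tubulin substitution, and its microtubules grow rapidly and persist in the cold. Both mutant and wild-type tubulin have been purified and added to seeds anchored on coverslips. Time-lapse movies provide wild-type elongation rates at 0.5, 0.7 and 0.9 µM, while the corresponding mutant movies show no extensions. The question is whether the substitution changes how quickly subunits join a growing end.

The design follows from what produces a measurable extension.

Subunits arrive at an end in proportion to their free concentration and leave at a roughly constant rate. Growth therefore follows v = kC − b, where k reflects the apparent on-rate. Using the loaded concentration for C assumes that nearly all the tubulin stays free. At high concentrations, assembly or aggregation in solution breaks that assumption. At low concentrations, seeds fail to start growing. The line is observable only between these limits, and its extrapolated zero, b/k, can lie far below the lower one, so it cannot guide loading.

A mutation that favors assembly can lower both limits. Bare seeds at wild-type concentrations are thus compatible with either inactivity or excessive assembly. The first step is to dilute the pure mutant well below that range, for example through 0.5, 0.35, 0.25, 0.15, 0.1 and 0.05 µM. A usable window may lie around threefold lower.

If growth appears, measure several concentrations there, repeat independently and fit the line. A straight line has the same slope everywhere, so the windows need not overlap. Twice the wild-type slope means twice the apparent on-rate.

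If no concentration works, let wild type supply half the subunits. Compare 1:1 blends with pure wild type at totals of 0.5, 0.7 and 0.9 µM, using 0.25, 0.35 and 0.45 µM of each protein. An inert mutant would leave each blend behaving like its wild-type half. Therefore, run wild type alone at 0.45 µM. If it fails while the blends grow, the mutant is contributing. Fit against total concentration, and compare slopes and matched rates across repeats.

Nothing here requires the effect to scale linearly with mutant fraction, so these rates belong to the blend alone. Blending has little evidence behind it, and assembly away from seeds remains a suspicion. Check it by pelleting a warmed reaction to look for polymer or aggregates.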